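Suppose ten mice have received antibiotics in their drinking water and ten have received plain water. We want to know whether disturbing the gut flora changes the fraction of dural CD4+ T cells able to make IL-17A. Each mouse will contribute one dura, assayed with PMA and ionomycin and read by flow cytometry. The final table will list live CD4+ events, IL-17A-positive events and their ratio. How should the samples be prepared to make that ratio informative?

Start with what reaches the detector. If a dura holds N CD4+ cells and a fraction s is recovered alive, we observe n = sN. The positive fraction p then has a counting standard error of √(p(1−p)/n). At p = 0.10, that is one percentage point for 900 cells and three for 100. Moreover, if producers and nonproducers survive unequally, p is biased, and adding mice will not repair it.

Anatomy keeps N small, so we must protect s. The assay requires both stimulation and dissociation, but only the staining and reading need single cells. Stimulants can reach cells within this thin membrane, which leaves us free to choose the order. The customary one, digestion first, reportedly gives substantially worse viability, perhaps because freshly digested cells tolerate prolonged activation poorly. That explanation is untested, but the practical conclusion is to stimulate first:

1. Remove the dura whole in ice-cold PBS.
2. Immerse it in RPMI with 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and working-strength brefeldin A for 4 hours at 37°C under 5% CO₂.
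3. Move it into 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C. Maintaining brefeldin A here and recovering stray cells from the stimulation medium are reasonable, unproven additions.
4. Vortex, triturate, pass through a 70 µm filter and wash twice with cold PBS.
5. In a V-bottom plate, stain for viability and surface markers, then fix, permeabilize and stain for IL-17A.

The premise about s comes from one laboratory and has no number attached. Test it by processing a few matched duras each way, measuring viability and signal over an intact brefeldin-only control. Record n itself too, because cells that disintegrate never register as dead. The premise concerns dura alone, so the conclusion does not extend to these animals' colons.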